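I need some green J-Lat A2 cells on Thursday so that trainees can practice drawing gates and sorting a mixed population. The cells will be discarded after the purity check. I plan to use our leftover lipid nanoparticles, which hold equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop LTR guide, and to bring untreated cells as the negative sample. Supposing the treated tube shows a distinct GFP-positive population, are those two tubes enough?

GFP in J-Lat cells does not by itself show that a guide found its target, because excess MPH can activate the reporter without a targeting guide. That matters when someone wants to call a guide active or measure its strength. They then need a scrambled guide in a matching mix, since untreated cells cannot reveal how much the other ingredients contribute.

Your cells are only for sorting practice, so two tubes are enough. A cell that makes GFP is equally useful to a trainee whether the guide or the MPH switched it on. You will draw no conclusion about the guide, and untreated cells are the right reference for showing where the negative population lies. Reformulating with less MPH would take extra work and might leave you with fewer green cells.

Treat the culture with the particles you have. On Thursday, have the trainees gate on live single cells, set the GFP boundary with the untreated tube, sort the positive population, and rerun a little of it to check purity.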